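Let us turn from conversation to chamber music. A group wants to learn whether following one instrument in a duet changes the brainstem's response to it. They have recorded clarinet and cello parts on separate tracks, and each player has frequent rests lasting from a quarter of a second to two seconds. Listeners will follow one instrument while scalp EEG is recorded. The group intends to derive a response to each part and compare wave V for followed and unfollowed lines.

The rests are what should catch your ear. In speech, even half-second silences evoke large cortical offset and onset responses that depend on attention. Deconvolution smears them into a slow shift across zero lag, so identical brainstem peaks can look different. The evidence is limited and comes from speech, so we must check how music behaves.

First, play every duet twice, once for each instrument, counterbalancing order. Balancing instruments across different pieces would confuse attention with acoustics.

Second, filter the continuous EEG causally at 30–2000 Hz with a first-order Butterworth filter, epoch it, and correct clock drift. Don't assume this removes the shift.

Third, find the silences in each track. Average unmasked, 1–20 Hz EEG around rests of different lengths, by condition. Look near 100 ms and after playing resumes to learn which lengths evoke responses.

Fourth, and this matters most, zero the EEG during those rests in either part, even when the other instrument is playing. Keep the timing, and use this one masked recording for both responses. Note the fraction zeroed, because heavy masking can shrink them.

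Fifth, build each instrument's regressor by summing modeled auditory nerve firing rates across characteristic frequencies and resampling to the EEG rate.

Sixth, compute `TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]` for each condition, summing and averaging over trials. X and Y are the regressor and masked EEG spectra, and b is inverse EEG variance, normalized to sum to one. Shift the result later by the model's latency.

Seventh, plot long negative lags with and without masking. Slow separation well before zero signals contamination. If it persists, extending the mask over the onset response is reasonable but untested. Compare the 4–9 ms maxima only when baselines agree.

Finally, confirm attention through an enhanced cortical negativity near 100 ms, and assess null results with Bayes factors. Effects invisible at the scalp will remain possible.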